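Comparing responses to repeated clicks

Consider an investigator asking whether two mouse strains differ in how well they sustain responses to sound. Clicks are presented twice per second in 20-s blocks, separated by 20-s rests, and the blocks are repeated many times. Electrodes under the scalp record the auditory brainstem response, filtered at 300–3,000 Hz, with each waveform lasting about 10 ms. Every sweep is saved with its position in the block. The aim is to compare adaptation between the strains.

Average early and late sweeps separately for each mouse, pooling across blocks until both waveforms are clear. Use the same windows throughout, such as the first and last 4 s. Measure wave I from peak to trough, and calculate adaptation as 1 − late/early. Compare this index between strains, treating the animal as the unit of analysis, and report a confidence interval. Give early amplitudes and hearing thresholds as well, because strains may differ in sensitivity.

The same block schedule would demand more care in fMRI. There, each stimulus leaves an undershoot lasting seconds, and overlapping undershoots lower the late signal even without adaptation. The post-block offset must then be accounted for before a decline is interpreted.

In this recording, however, each electrical waveform ends in about 10 ms, and the next click arrives 500 ms after the last. No negative tail remains to be added to the following response. An offset correction is therefore unnecessary, and a smaller late wave can be read in the usual way, as a reduced response to the click.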